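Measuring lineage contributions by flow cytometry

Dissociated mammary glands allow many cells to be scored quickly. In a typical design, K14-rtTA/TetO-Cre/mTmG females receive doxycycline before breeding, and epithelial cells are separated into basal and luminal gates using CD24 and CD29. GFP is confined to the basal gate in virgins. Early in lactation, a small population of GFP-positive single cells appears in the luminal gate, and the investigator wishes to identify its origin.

Treat this population as probable driver leak. K14-rtTA/TetO-Cre can activate the reporter in luminal cells during pregnancy without doxycycline, so even perfect gating and clean virgin samples cannot establish ancestry. Run never-induced females of the same genotype, parity and lactation day through identical gates. Calculate the GFP-positive percentage of luminal cells per mouse, then subtract the never-induced mean from the induced mean. A Cre-negative control cannot reveal this background, whose size is poorly established. Only an excess is attributable to induction, and it may still include luminal cells marked during the pulse.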